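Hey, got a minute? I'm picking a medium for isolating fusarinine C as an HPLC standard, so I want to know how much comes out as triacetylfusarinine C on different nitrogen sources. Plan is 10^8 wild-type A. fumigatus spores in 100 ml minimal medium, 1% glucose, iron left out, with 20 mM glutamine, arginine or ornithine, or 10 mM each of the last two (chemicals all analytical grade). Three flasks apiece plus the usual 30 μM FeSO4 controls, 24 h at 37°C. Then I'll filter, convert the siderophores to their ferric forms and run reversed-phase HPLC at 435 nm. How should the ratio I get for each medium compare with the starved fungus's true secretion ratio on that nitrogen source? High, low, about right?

The measured ratio will match the secreted ratio if both compounds survive and are detected equally well. Each binds one ferric ion through three hydroxamates, and acetylation lies outside that chromophore, so their molar responses at 435 nm are similar. Injecting filtrate directly also avoids an extraction that would favour triacetylfusarinine C.

The main risk is selective hydrolysis, because the free amino groups of fusarinine C make its ester bonds more labile. Doubling the ratio would require losing half of it. That is plausible in alkaline medium, but unlikely in a mildly acidic glucose culture where most siderophore appears late in the 24 hours. An illustrative 10% loss would raise the ratio by only 11%.

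Iron carried in with the amino acids is a smaller concern. Even 5 ppm in roughly 3 g/L would add only about 0.3 µM, a hundredth of the replete dose, leaving the growing fungus iron-limited.

The ratio of triacetylfusarinine C to fusarinine C should therefore be about right for each medium over those 24 hours, with any error slightly on the high side. Adjust the media to about pH 6.5, especially with arginine free base, analyse filtrates promptly, and choose on fusarinine C yield as well as ratio.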